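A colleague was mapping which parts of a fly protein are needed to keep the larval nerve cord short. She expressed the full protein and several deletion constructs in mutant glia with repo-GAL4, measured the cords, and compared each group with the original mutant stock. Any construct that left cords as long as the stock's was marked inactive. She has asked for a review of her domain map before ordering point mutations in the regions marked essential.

The inactive labels are premature. Every construct was tested with repo-GAL4, but the reference larvae lacked it. That insertion disrupts a glial differentiation gene and can make mutant cords considerably longer. A partly functional construct could cancel the added length and be scored as dead, making its deleted region look essential.

She should measure mutants carrying just that driver chromosome alongside the construct groups. For each construct, she should calculate the driver-only mean minus the construct mean, with a confidence interval, and redraw the map from those differences before ordering anything.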